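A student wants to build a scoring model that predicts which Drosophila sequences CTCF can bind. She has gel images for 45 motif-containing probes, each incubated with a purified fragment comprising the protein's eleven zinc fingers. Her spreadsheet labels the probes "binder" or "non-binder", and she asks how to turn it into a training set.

These labels arise from the fragment's ability to slow each probe in a gel.

**1. Which labels are unsafe for training?**
The "non-binders" are unsafe, because the fingers alone can miss sites that whole CTCF binds. The model could learn to reject real sites.

**2. What should she do first?**
She should retest them with full-length GST-CTCF, which E. coli can produce in active form.

**3. When is "non-binder" justified?**
It is justified when a probe stays unshifted throughout a full-length titration that shifts a known site.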